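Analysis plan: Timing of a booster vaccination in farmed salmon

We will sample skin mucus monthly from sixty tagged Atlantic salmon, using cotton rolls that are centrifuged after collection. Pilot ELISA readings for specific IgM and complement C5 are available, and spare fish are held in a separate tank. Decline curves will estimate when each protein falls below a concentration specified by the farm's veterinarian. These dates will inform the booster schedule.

We will first select an absorbent for each protein by measuring recovery. Scraped mucus from spare fish will be split and spin-filtered with cotton, gauze, wipe or no absorbent. Recovery will equal 100 × material concentration / matched no-absorbent concentration, and must be high and steady across concentrations. Uniform collection is insufficient because cotton can deplete both proteins, making thresholds appear to be crossed early. We provisionally expect wipes to suit IgM and gauze to suit C5, each losing the other protein. Only samples collected with verified materials will enter the curves.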